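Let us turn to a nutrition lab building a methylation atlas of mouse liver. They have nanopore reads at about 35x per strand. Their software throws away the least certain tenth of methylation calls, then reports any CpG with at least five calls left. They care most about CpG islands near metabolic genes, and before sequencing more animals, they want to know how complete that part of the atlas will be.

You might reason that thirty-odd calls remain, so hardly anything disappears. But rejected calls pile up at particular positions, apparently mostly unmethylated ones, and an average cannot reveal that. Be prepared to lose roughly one island site in ten.

That figure rests on thin human evidence from one caller version, so have the lab check its own mice. Keep one confidence cutoff throughout the genome. Count island sites with five or more calls before filtering but fewer afterward, and divide by all island sites. Repeat for promoters and GC bins, listing initially undercovered sites separately.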